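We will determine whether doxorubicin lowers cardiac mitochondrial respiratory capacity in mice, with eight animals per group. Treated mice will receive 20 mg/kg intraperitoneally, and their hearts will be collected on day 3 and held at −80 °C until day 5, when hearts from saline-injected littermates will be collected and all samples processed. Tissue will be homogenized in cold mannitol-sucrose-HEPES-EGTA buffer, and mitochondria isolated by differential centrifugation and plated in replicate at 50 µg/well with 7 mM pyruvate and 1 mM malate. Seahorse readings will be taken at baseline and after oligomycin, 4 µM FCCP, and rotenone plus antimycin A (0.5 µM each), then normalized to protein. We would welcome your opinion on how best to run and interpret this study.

If you follow the mitochondria from heart to plate, the groups diverge before homogenization: the treated hearts spend two days at −80 °C, while the controls apparently arrive fresh. Freezing and thawing ruptures mitochondrial membranes. Cytochrome c, NAD and other matrix components escape and are discarded with the supernatants, and the inner membrane no longer holds a proton gradient. Pyruvate and malate oxidation depends on those retained components, so it will fall drastically, with little response to oligomycin or FCCP. Broken mitochondria still contribute protein, so normalization cannot correct this. The loss would probably exceed any drug effect and coincides exactly with treatment.

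Doxorubicin might also make mitochondria more fragile during isolation. That could exaggerate a modest deficit, but with gentle, matched handling it should be small beside the freezing damage. You can check it in fresh preparations by comparing yields and the response to added cytochrome c.

At the plate, 50 µg of heart mitochondria is likely to deplete oxygen during FCCP measurements, capping the rates in healthy samples. Titrate from roughly 1 to 10 µg, depending on plate format, and include an ADP step, since otherwise oligomycin has little phosphorylating respiration to inhibit.

As planned, the treated samples will show much lower respiration even if doxorubicin does nothing, so the comparison cannot answer your question. Collect both groups on day 3 after injection and isolate and assay them fresh, side by side, staggering injections in balanced batches if needed. Compare ADP-stimulated and FCCP-stimulated rates after subtracting the rotenone and antimycin A residual. If storage is unavoidable, freeze both groups identically and measure respiration with NADH or succinate plus added cytochrome c. That reports electron transport chain activity, but not coupling or pyruvate-supported capacity.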